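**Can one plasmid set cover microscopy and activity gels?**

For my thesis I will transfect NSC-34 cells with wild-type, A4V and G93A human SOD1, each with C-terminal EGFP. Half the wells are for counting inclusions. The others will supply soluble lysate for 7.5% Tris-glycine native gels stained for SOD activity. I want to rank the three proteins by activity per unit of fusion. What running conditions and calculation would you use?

**Best answer:** Keep those plasmids for counting inclusions, but make SOD1-tdTomato versions for the gels. Under your conditions, SOD1-EGFP lands so near endogenous mouse SOD1 that densitometry cannot accurately separate their contributions. A weak variant can then receive credit for the host's activity. The fluorescence image will look reassuring because mouse SOD1 does not appear in it.

Why the added mass fails to separate them is unsettled. Charge and shape might compensate for it, or the fusion monomer might travel beside the mouse dimer.

With tdTomato, the fusion's activity bands can be told apart from the host's. The support is bench experience, without a direct accuracy comparison or proof that activity and dimerization are unaffected.

Cast a 4.5% stacking gel over a 7.5% resolving gel, both at pH 8.8, and give untransfected lysate a lane. Run at 4°C, using 60 V for 30 minutes followed by 125 V for 2.5 hours. Record fluorescence before staining the same gel. Then rank your proteins by fusion clearing divided by corresponding fluorescence, keeping the mouse band outside your measurement boxes.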